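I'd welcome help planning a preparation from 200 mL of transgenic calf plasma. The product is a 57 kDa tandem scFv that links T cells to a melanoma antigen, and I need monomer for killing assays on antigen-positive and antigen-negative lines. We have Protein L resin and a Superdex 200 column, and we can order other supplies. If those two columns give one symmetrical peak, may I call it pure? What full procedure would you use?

A symmetrical peak won't establish purity. Although Protein L is listed as not binding bovine immunoglobulin, a tandem scFv captured from bovine plasma comes with bovine IgG, albumin–product complexes and bovine kappa light chain. One species assigned to kappa chain, about 50 kDa on nonreducing gels, stays with the monomer during size exclusion.

Order Protein G resin. It may seem useless for a molecule without an Fc, but that is why it can take out IgG and let your product go by. Protein A also removes most of the IgG, but Protein G removes more.

1. Bring the plasma to 50% saturated ammonium sulfate and collect the precipitate. Most of the product comes down, and most albumin stays dissolved.
2. Redissolve the pellet in phosphate-buffered saline.
3. Load it onto Protein L and wash away unbound protein.
4. Elute with acid and neutralize the eluate.
5. Exchange it into phosphate-buffered saline at pH 7.2.
6. Pass it over Protein G and keep the flow-through. This is the essential addition, so have a collection vessel in place before loading. Most of the IgG stays on the resin. How much product is lost here isn't established, so measure what you recover before allocating it to assays.
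7. Run the flow-through on Superdex 200. It goes on with a little IgG, albumin complexes and kappa chain, and the monomer fraction comes off with little albumin.
8. Pool the monomer and test it with T cells on both tumor lines.

Monomer prepared this way still directs immune cells to kill antigen-positive tumor cells and leaves the viability of antigen-negative cells unchanged. Whether the accompanying kappa chain alters potency isn't established.

Go ahead with all eight steps, and record the pool as scFv monomer containing some bovine kappa chain.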